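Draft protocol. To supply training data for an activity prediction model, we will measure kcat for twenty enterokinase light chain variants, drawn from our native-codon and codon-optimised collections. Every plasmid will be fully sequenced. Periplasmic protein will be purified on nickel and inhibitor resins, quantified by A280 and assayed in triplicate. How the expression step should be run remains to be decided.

Comments. Mislabelled clones would spoil any training set, but sequencing covers that.

The weak point is equating a bulk measurement with one ingredient. Other ingredients add to it, and repetition preserves the bias. Calipers on a small mouse cheek tumor include muscle however often they are applied.

A280 probably includes impaired enzyme in much the same way, lowering kcat unevenly, so the model could learn production history as though it were sequence. Codon usage and expression temperature can produce severalfold differences in one protein, and inhibitor resin does not erase them.

1. Rebuild all variants in one coding background.
2. Express the parent at 30 and 37 °C, and select by specific activity.
3. Use that temperature throughout, scaling up weak producers.
4. Make independent preparations, titrating active sites where possible to calculate kcat.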